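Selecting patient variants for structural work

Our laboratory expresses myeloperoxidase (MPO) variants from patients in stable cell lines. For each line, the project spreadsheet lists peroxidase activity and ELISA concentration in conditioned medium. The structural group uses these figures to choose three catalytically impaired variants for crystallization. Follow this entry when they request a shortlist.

1. Base the shortlist on light-shielded cultures fed daily with complete medium containing catalase. Otherwise, hydrogen peroxide irreversibly damages secreted MPO unevenly across lines, making sound variants look defective.

2. Titrate from roughly 0.5 µM and adopt one dose where every line's activity per antigen levels off, because no optimum is established.

3. Harvest with 50 nM additional catalase to maintain protection.

4. Bind MPO to antibody-coated wells and wash before TMB development, because leftover catalase depletes assay peroxide.

5. Divide by antigen measured separately. Nominate only variants that remain impaired, since rescued deficits reflect culture conditions.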